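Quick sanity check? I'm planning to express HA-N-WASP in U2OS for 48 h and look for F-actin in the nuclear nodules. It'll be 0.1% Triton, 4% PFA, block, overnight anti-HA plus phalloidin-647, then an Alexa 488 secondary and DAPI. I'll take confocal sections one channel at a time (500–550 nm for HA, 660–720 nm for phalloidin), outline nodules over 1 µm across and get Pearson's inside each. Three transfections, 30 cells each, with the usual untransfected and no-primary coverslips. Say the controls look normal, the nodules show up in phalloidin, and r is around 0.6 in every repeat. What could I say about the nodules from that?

You could say that the nuclear nodules formed by overexpressed HA-N-WASP contain F-actin, and that the two show moderate, reproducible colocalisation within them.

Phalloidin binds filaments and not monomers, so the staining itself is your evidence for F-actin. With bright nodules I'd wonder about HA signal leaking into the phalloidin channel, but that would need Alexa 488 to be excited by the far-red laser and emit at 660–720 nm. With sequential imaging, that contribution is negligible. Confocal sections through the DAPI-stained interior separate the nodules from actin above and below the nucleus, and your controls tie the green signal to the construct.

An r of 0.6 means that the parts of a nodule richer in N-WASP tend to be richer in F-actin too, at a resolution of roughly 250 nm. It doesn't mean 60% overlap, and direct binding or actin nucleation by N-WASP would be a separate question. Report the mean for each transfection, with n = 3, alongside single-channel images and a line profile.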